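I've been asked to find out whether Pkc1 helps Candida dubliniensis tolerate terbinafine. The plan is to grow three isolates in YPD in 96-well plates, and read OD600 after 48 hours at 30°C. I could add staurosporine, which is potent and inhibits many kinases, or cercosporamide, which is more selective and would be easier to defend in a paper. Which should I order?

Either way, I'll be inferring a protein's role from what two chemicals do together. Selectivity tells me which other enzymes an inhibitor spares, and nothing about how it gets along with the second chemical. If one counteracts the other, cells keep growing and the target looks dispensable. For me, that would mean overlapping terbinafine curves and a mistaken report that this species does without Pkc1.

There is a specific warning from C. albicans. Cercosporamide enhances fluconazole there, yet can fail with terbinafine, where both staurosporine and genetics implicate Pkc1. It reportedly shields hypersensitive mutants too, probably through some inactivation between the compounds. That evidence is slender and comes from another species, so I can only suspect the same here. Still, a problem between two molecules could easily follow them into my plates.

I'll order staurosporine, and test it alone in doubling steps from about 5 to 1,000 ng/mL. Each isolate will get the highest dose that leaves roughly 90% of its growth, across a full terbinafine gradient, beside a gradient without inhibitor. I'll normalise each series to its own terbinafine-free well. A lower MIC80 would support a role for Pkc1, pending genetics.

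Before believing a negative, I'll check activity with micafungin, and then check compatibility separately. At inhibitory terbinafine concentrations, wells with staurosporine should grow no better than wells without it.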